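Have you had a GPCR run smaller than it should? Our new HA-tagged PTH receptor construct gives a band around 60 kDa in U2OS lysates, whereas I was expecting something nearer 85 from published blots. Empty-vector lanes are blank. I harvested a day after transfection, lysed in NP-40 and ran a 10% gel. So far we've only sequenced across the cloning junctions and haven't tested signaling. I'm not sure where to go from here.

My best bet is that you are seeing receptor with little or no mature glycosylation. Assuming this is PTH1R, the polypeptide alone is a little over 60 kDa, and processing of its four N-linked glycans brings it to roughly 80 to 90. A day after a strong transfection, much of it can still be in the ER.

The quickest test is to run your lysate untreated, with Endo H and with PNGase F. A shift with both enzymes means immature receptor, while a shift with PNGase F alone means it has reached the Golgi. No shift suggests it is unglycosylated, provided a control glycoprotein digests. If it is immature, try a half to a quarter as much receptor DNA and harvest at 48 hours.

The next possibility is the construct, so send it for whole-plasmid sequencing now. Junction reads can miss an internal deletion or premature stop, which I would particularly suspect if the digested band falls well below 55 kDa. Check the tag position too. An N-terminal HA belongs after the signal peptide cleavage site, because placing it ahead can disrupt ER targeting or leave correctly processed receptor untagged. Either fault means recloning.

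You could also be losing the mature form during preparation, and its broad smear is easy to miss. Solubilize for 30 to 60 minutes at 4°C in RIPA or 1% dodecyl maltoside with protease inhibitors, then warm in reducing sample buffer at 37°C for 30 minutes, since boiling aggregates GPCRs. Run the pellet alongside and take a longer exposure.

Meanwhile, measure cAMP after 15 minutes with 0.01 to 100 nM PTH(1-34) plus IBMX. Include empty-vector cells, as U2OS may have some endogenous response. If the tag is extracellular, also stain unpermeabilized cells for HA. With the right sequence, surface staining and a clear response, I would carry on despite the size. Anti-HA can miss the mature form of some N-terminally tagged constructs, though yours may be unaffected, so if it signals well but still shows only 60 kDa, probe the same lysate with a PTH1R antibody. If the sequence is right but the rest fails, compare with HEK293 cells to separate a construct problem from a host problem.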